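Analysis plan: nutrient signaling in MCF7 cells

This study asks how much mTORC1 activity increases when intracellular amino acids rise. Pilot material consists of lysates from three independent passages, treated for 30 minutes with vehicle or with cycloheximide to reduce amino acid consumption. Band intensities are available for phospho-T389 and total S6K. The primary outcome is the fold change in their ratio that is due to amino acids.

The customary drug-to-vehicle comparison may overstate this outcome, because cycloheximide also prevents renewal of NPRL2, a component of the mTORC1 suppressor GATOR1. Overexpressed, tagged NPRL2 has a half-life near 15 minutes, although endogenous turnover and the resulting bias are uncertain.

We will therefore estimate the outcome from new, drug-free cultures, starved of amino acids for 50 minutes and then refed or mock-treated for 10, with serum and glucose unchanged. Pilot results will be labeled responses to translation inhibition unless a time course shows amino acids and phosphorylation increasing before NPRL2 decreases.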